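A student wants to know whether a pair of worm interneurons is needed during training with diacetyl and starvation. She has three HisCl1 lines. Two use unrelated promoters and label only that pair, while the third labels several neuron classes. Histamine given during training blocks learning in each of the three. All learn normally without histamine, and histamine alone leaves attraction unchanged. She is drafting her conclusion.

Ordinarily one trusts the most specific line, which can miss a neuron that has backups. Suppose learning survives whenever candidate A or partner B works. Silencing A then does nothing, silencing both blocks learning, and sparing A restores it. Hence a negative specific line calls for a broad line with HisCl1 knocked down in A.

That argument requires learning to survive the loss of A alone. Here two independent specific drivers already block it, so compensation is hiding nothing. She can skip the subtraction and conclude that the pair is needed during training.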